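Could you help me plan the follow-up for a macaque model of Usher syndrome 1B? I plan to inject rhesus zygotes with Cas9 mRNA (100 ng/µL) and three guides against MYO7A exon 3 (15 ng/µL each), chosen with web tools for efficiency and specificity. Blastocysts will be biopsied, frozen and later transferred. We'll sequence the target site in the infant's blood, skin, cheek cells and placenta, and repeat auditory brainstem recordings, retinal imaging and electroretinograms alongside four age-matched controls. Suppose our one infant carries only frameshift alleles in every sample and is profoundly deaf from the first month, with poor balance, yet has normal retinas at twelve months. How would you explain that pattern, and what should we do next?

Cas9 mRNA must be translated before it can cut, so editing can continue after the zygote divides and leave different alleles in different cells. Where both MYO7A copies are disabled, the consequences run on two schedules. Hair cells need myosin VIIA to build working bundles before birth, whereas photoreceptors and pigment epithelium develop without it and deteriorate over years.

The likeliest explanation is therefore that your infant has the expected inner ear disease and has not yet developed detectable retinal disease. Twelve months in a rhesus corresponds roughly to three or four human years. Children with Usher 1B can have reduced electroretinograms by then, but onset varies and retinal structure is often well preserved.

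Could unedited cells be protecting the retina? They would have to make up a substantial part of both eyes while being undetectable in four tissues, including ectoderm-derived skin and cheek epithelium, and too scarce to rescue either ear. That is unlikely. An off-target cause of deafness is also a poor explanation when the intended genotype predicts exactly this combination of hearing and balance defects.

Keep following the animal and its controls about every six months for several years. Use dark-adapted and light-adapted electroretinograms under consistent anesthesia and adaptation conditions, OCT measurements of the outer nuclear layer and ellipsoid zone, and widefield autofluorescence. Include the midperiphery, where rod loss may first appear, and compare each eye with its own baseline. Continue the auditory recordings, score balance formally, and adapt the housing to prevent falls. Bank cells now, and plan to examine retinal myosin VIIA and photoreceptor ultrastructure when tissue eventually becomes available.

For now, you can report one animal with the auditory and balance features of Usher 1B and no detectable retinopathy at one year. Its value as a retinal model will depend on the longer follow-up.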